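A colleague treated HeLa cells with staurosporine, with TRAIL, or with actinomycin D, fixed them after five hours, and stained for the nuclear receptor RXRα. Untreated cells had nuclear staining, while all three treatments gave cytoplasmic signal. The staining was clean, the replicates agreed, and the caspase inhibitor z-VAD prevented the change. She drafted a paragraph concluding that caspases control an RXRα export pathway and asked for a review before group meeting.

RXRα is the only protein stained in these dying cells, so nothing shows whether other soluble proteins stayed in their nuclei. General leakage could account for the entire shift and would replicate just as well. The z-VAD result does not settle this, because preventing death can also prevent leakage.

She should first choose a comparator of similar size and resting localization. The paralog RXRβ is a candidate, provided the antibodies distinguish the two. If it shares the proposed regulation, an unrelated soluble nuclear protein is better. Histones and lamins will not do, since they can remain in leaky nuclei.

The essential experiment is to image both proteins under all three treatments, with the same cells, labeling method and time points, including times before rupture. Release could be selective with TRAIL and nonspecific with staurosporine, so no treatment can stand in for another.

For each protein, she should subtract background and calculate C/(C+N), where C and N are the integrated cytoplasmic and nuclear intensities. She should judge shifts against variation among untreated replicates and confirm them by fractionating the endogenous proteins.

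Each treatment then gets its own verdict. If only RXRα moves, release is selective relative to RXRβ. If both move, release is not specific to RXRα, although calling it leakage would take a direct test, such as an inert nuclear reporter.

Where release is selective, she can seek a pathway using inhibitors and genetics, first testing each ingredient alone if she combines drugs. Function needs a separate experiment, in which she depletes RXRα under each treatment, measures death, and attempts rescue with a cytoplasm-restricted mutant. Even nonspecifically released protein may act.

For now, her paragraph should say that RXRα appears in the cytoplasm after these treatments and that specificity is untested.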